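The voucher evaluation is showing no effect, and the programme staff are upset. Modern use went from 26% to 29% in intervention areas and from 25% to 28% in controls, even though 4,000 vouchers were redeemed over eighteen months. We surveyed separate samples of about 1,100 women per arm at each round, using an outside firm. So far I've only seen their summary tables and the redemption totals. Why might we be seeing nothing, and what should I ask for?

Most likely, the vouchers went to women who would have used contraception anyway, or reached too few to shift prevalence. With repeat visits, 4,000 redemptions could mean far fewer women. The survey is also imprecise: your zero has a margin of about five percentage points either way, and more with clustering.

Ask the programme for unique clients, prior use, method, dates and home area. Divide new users likely to be still using by the eligible population. If that gives only a point or two, the survey couldn't have detected it. Home areas will also reveal leakage into controls.

Ask the firm for the microdata, sampled locations and a clustered difference-in-differences estimate with its interval. Check method mix too, since switching to implants could be a benefit that overall prevalence hides. Get the questionnaire as well, since not naming each method can miss even implant and injectable users, shrinking a real effect. That doesn't happen everywhere, so check by re-asking some reported nonusers method by method.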